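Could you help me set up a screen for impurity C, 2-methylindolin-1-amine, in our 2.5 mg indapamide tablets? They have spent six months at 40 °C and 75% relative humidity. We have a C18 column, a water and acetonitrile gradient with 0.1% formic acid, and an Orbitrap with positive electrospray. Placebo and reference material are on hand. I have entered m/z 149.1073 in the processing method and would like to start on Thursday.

Make 147.0917 your main trace, with 149.1073 as supporting evidence. This amine readily sheds two hydrogens, possibly in the source, so your present setting could miss most of its signal.

Begin Thursday with a freshly made standard, acquired in full scan with minimal fragmentation. Give each mass its own window, initially ±0.003 Da. Next, spike placebo and adopt the ion whose signal-to-noise ratio is reproducibly best. The preference for 147.0917 has not been established across instruments, so your result takes priority. Near the detection limit, accept peaks that lack the weaker ion.

Retention time must decide identity. Aged tablets could contain 2-methylindol-1-amine, whose protonated form is indistinguishable by mass from your main ion, even on an Orbitrap. Inject that standard too if you can obtain it.

Repeat spikes at several levels throughout the sequence to check that the response and ion ratio hold. If the tablets lack the amine but have lost drug, look for further oxidation at 145.0760 and for the partner acid at 233.9633 in negative mode.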